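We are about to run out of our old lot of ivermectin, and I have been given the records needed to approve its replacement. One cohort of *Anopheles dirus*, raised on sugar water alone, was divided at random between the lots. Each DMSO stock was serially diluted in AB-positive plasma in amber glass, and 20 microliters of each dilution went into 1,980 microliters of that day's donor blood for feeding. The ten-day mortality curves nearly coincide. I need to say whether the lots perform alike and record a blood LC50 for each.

Counts like these arise when groups of females swallow graded doses and die over the following days, with the response depending partly on what carries the drug. When the entire meal is plasma, ivermectin kills *An. dirus* less effectively than it does in blood, whereas the effect runs the other way in *An. minimus*. An LC50 from such a meal could not be filed as a blood value.

The volumes settle that question for me. Plasma was just the diluent, making up one part in a hundred, and the remainder was fresh whole blood. These were ordinary blood meals, so I have nothing to reconstitute or convert.

I will go ahead with the standard lot comparison. That means using final concentrations after the hundredfold dilution, fitting each curve with a term for baseline mortality, and checking that the slopes agree. I will then calculate the ratio of the two LC50s with its confidence interval. If the interval lies within our acceptance limits, I will approve the new lot and enter both values as whole-blood LC50s for this colony.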